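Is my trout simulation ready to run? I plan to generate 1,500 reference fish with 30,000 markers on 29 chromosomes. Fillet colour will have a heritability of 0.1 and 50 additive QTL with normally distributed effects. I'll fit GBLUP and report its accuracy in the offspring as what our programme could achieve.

**Best answer:** Not quite. Your signal comes from a few sources, yet your model expects equally much from every predictor. Such a model gains little from concentrated signal, while one that selects predictors can home in on it. Here a handful of loci will carry much of the variance, and trees can probably exploit the markers near them, so GBLUP alone may understate what is achievable.

In simulated livestock, a tuned random forest can beat GBLUP at about 50 purely additive QTL, especially with 1,000–2,000 records and a heritability of 0.1. Adding QTL erodes the forest's accuracy but hardly affects GBLUP's. Trout linkage patterns differ, so treat this as a suspicion. Tune a forest on a spare replicate, fit both models to the same 20 others, and report the paired difference in accuracy with its standard error. Repeat at 100 and 5,000 QTL.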